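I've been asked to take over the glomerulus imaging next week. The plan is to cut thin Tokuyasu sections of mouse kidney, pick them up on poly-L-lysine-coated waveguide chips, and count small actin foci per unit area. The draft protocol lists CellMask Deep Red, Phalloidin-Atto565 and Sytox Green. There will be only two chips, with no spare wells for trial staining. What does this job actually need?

I need a trustworthy count, and nothing in that count requires a membrane channel. That matters because phalloidin combined with CellMask can leave dense bright spots on these chips, showing up in the actin channel. I could easily score them as foci. Their origin is unsettled, but phalloidin without the membrane dye doesn't produce them.

Could I borrow the Atto647N conjugate and use CellMask Orange instead? That gains me nothing, as the spots occur with those as well. Deleting suspicious dots afterward could also delete real foci wherever they overlap the tissue.

If I only had to recognize large structures, I'd keep all three stains, add single-stain controls and inspect the bare chip. Here I have to quantify, and I have no room to check.

So I'll rinse away the cryoprotectant with three 10-minute PBS washes at 37 °C, then give 15 minutes of Phalloidin-Atto565 at 1:100 in PBS and 10 minutes of Sytox Green at 1:500. Two 5-minute PBS washes will follow each stain. I'm crossing CellMask off the protocol.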